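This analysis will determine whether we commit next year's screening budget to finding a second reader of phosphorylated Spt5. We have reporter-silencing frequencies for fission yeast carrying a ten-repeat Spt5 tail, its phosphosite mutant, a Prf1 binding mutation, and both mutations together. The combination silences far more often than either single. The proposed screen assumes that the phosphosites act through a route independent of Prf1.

Funding will wait for the double mutant at the native eighteen repeats. Truncation is an additional mutation that can make one pathway look like two, even when controls and singles seem unaffected, although evidence on this is limited.

We will integrate a fully substituted eighteen-repeat array at spt5 and score all eight length, site and partner combinations in replicate. Given single-mutant frequencies a and b and negligible background, we will compare each double with a + b − ab (independence) and max(a, b) (epistasis), reporting uncertainty. Native-length epistasis would remove the screen's rationale, while persistent synergy would support it without proving it.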